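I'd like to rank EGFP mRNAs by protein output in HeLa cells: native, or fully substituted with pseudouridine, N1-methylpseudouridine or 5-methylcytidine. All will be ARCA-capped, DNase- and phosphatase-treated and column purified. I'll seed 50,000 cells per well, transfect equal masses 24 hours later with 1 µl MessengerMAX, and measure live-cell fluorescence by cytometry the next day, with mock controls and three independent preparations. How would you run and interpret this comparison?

Let's start with the amounts, assuming 24-well plates and about 200 ng per well. A roughly 1 kb mRNA weighs about 330 kDa, so we're offering around 4 × 10¹¹ molecules, or several million per cell. Pseudouridine adds no mass and the methyl groups add only about 1%, so equal masses are effectively equal molar doses.

Could the modifications change delivery? The lipid binds mainly through the phosphate backbone, whose charge is the same in all four. Altered folding might shift packaging slightly, but it would take something like a twofold delivery difference to explain a twofold output gap, and that is unlikely with matched lengths and lipid ratios. Delivery matters mainly for near ties.

Could we saturate expression? Only a small fraction of the RNA escapes endosomes, but even 1% would be tens of thousands of copies against a few hundred thousand endogenous mRNAs. High doses could therefore compress differences, so we'll check that a fourfold lower dose gives less signal and the same order. Timing suits us, since EGFP matures within about an hour and persists for a day or so, accumulating the output of the shorter-lived RNA.

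We should also remember that columns leave double-stranded transcription by-products, which can suppress translation through innate sensing, especially with native RNA. That could widen the gaps, but it is part of how these preparations perform, and only limits claims about mechanism.

So we can run this as planned, using about 200 and 50 ng at a fixed lipid-to-RNA ratio, after checking RNA integrity. At 24 hours we'll gate live singlets, keep the brightest cells on scale, and rank by mock-subtracted mean fluorescence, reporting percent positive and viability alongside. We'd expect N1-methylpseudouridine to lead, with the others' order less predictable. The result ranks protein output in HeLa, combining translation, RNA stability and innate responses.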